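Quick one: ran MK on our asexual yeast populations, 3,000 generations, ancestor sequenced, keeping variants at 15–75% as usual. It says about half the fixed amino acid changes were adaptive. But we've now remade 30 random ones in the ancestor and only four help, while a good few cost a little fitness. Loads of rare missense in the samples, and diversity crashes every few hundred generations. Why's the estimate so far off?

Most likely, mildly harmful mutations are hitchhiking to fixation. Without recombination, each sweep fixes a whole genome, which fits your diversity crashes and costly reconstructions. These mutations mostly stay rare until a sweep drags them to high frequency, so your 15–75% window misses them and MK reads the excess fixations as adaptive.

- Rerun with every unfixed variant at or above 15% derived frequency, and report both windows with counts. A missense/synonymous ratio clearly higher below 15% than at 15–75% supports this choice. Expect only a rough correction, as competing beneficial mutations lingering above 75% can push alpha too low.
- Plot trajectories from any frozen samples. Passengers should rise together with a driver.
- Sparse synonymous counts could add considerable noise, so bootstrap across populations.
- Your assay could miss small or background-dependent benefits. Revert a few apparent duds in evolved clones and compete them under the evolution conditions.

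I'd report the reconstructions, 13% with a 95% interval of roughly 4–31%, supported by genes hit repeatedly across populations.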